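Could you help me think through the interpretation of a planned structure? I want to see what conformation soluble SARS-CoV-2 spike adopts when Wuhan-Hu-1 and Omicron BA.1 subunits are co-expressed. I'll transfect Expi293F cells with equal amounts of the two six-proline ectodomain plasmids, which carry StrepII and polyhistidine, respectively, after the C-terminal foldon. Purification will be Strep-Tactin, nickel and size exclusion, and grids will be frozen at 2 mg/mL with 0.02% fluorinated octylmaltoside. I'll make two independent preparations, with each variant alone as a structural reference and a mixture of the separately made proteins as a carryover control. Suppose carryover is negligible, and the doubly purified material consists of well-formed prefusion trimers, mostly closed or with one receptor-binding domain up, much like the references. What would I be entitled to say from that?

The first issue is whether doubly purified particles really contain both variants. Sequential capture requires both tags on one physical object, which could be a mixed trimer or associated homotrimers. The mixture control tests association, leakage through the columns and exchange after secretion. With negligible carryover and individual trimers after size exclusion, co-assembly in the cell is much the likeliest explanation.

The tags might conceivably disturb assembly, but they are short and lie beyond the foldon, far from the receptor-binding domains. To undermine the conclusion, they would have to prevent mixed trimers from forming or distort the head. Recovery of well-formed, doubly tagged trimers answers the first concern, and resemblance to the references makes the second unlikely. Unequal capture could still skew the proportions of the two possible compositions.

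The comparison with the references needs more care. The prolines, foldon and detergent are shared, but their effects need not cancel, because stabilization could mask a difference that native spikes would show. The mixed sample also undergoes double selection and contains both 2:1 and 1:2 trimers, whose similar protomers will probably be averaged during alignment. These effects could hide a variant-specific preference or shift state percentages. They are very unlikely to manufacture ordinary closed and one-up structures from a grossly different population.

The result would therefore support the statement that co-expressed Wuhan-Hu-1 and BA.1 six-proline ectodomains assemble into heterotrimers, and that the recovered heterotrimers adopt prefusion conformations, mainly closed or one-up, resembling the parental proteins at the resolution achieved. It would not establish how efficiently mixed trimers form, their composition ratio, or their behavior as unstabilized, membrane-bound spikes. Identifying which variant supplies the raised domain would require resolved variant-specific features or a specific marker, but the overall structural conclusion stands without that assignment.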